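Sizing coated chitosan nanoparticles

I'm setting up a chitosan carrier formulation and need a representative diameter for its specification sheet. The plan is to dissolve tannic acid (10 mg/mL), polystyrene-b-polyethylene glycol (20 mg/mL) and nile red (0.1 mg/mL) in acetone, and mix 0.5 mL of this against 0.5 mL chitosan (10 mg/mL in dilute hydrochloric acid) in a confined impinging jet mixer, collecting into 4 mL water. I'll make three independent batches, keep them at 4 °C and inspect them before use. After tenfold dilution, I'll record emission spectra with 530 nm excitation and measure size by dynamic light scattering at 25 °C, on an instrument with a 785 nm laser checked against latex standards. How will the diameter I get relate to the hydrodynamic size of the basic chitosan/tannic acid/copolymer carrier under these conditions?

Let's write down what goes into the mixer: 5 mg of tannic acid, 10 mg of copolymer, 5 mg of chitosan and 0.05 mg of nile red. The dye is about 0.25% of the solids.

Could that much dye alter assembly? If it simply adds volume, we gain roughly 0.1% in diameter. To do more, it would have to change nucleation, charge or surface coverage. But it is neutral, it is outweighed two hundredfold by copolymer, and it should sit in hydrophobic domains that form anyway. A shift larger than ordinary batch variation is unlikely.

Could it disturb the measurement? Fluorescence or absorption can spoil light scattering when the laser excites the dye. Nile red absorbs mainly in the green and yellow and essentially not at all at 785 nm, so we avoid that. The 530 nm measurement is separate and has no bearing on the sizing.

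Then we have the liquid itself, since the instrument converts diffusion into size using viscosity. Collection and dilution leave about 1% acetone, worth roughly a couple of percent in viscosity. Chitosan is at most 0.1 mg/mL, and any that remains free could add a modest amount, depending on its molecular weight. Entering the actual viscosity handles both, and neither is caused by the dye.

So the diameter we get should represent the hydrodynamic size of the basic carrier under these conditions, within normal batch variation. On the specification sheet, we report the intensity-weighted Z-average, including the hydrated coating, along with polydispersity, diluent, pH and the 25 °C measurement temperature.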